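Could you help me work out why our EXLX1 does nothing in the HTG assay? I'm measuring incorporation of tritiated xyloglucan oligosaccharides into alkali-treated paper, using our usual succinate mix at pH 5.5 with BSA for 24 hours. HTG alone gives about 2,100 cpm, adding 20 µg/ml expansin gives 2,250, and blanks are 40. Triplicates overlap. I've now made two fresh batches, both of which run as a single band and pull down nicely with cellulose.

My first suspect is the pH. HTG works best at 5.5, but EXLX1 barely stimulates it there, so good expansin can look dead. Stimulation is stronger at 4.5 and moderate at 6 to 6.8. The dip is unexplained and may not hold for every preparation, so run triplicates with EXLX1 or matched storage buffer at pH 4.5, 5.5, 6 and 6.8. Check the pH in a scaled-up mock mixture, as phosphate in the expansin buffer can shift it. Subtract blanks and choose the largest reproducible fold stimulation, even if counts fall. Keep the BSA, so that nonspecific protein effects don't mimic expansin.

Your paper and dose should be fine, but if no pH helps, try 20, 100 and 200 µg/ml at pH 4.5, including a set given EXLX1 a few hours before HTG. Compare untreated paper too, expecting lower counts.

The 24-hour endpoint could also hide a faster initial rate. Sample at 2, 6 and 24 hours, and try a quarter of the HTG if incorporation levels off. Your signal is well above the blank, so you have room.

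Finally, a clean band and cellulose binding don't prove activity, because binding is mainly through domain 2, while loosening also needs domain 1. Soak untreated filter paper strips in about 200 µg/ml EXLX1 in your succinate mix and compare their wet breaking load with buffer controls. If they don't weaken, sequence the construct, checking Asp82 particularly, before making a third batch.

If they weaken but HTG still doesn't respond, try native plant cell walls as the donor. Failing that, cellulose access probably isn't limiting HTG under your conditions.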